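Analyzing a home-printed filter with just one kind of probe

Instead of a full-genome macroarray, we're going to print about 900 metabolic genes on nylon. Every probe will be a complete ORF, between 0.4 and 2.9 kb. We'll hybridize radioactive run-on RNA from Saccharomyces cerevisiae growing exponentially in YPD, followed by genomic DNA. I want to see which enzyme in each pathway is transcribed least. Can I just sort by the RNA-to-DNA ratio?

That sort would tend to put your biggest enzymes at the bottom. With this yeast, medium and assay, run-on signal falls as ORFs get longer, and it falls more steeply than Pol II ChIP even after division by genomic DNA. Using one kind of probe spares you the jump between probe designs, but the slope exists among whole-ORF probes too.

Get Pol II ChIP values for your 900 genes under matching conditions. Average your replicate RNA-to-DNA ratios, take log2 of both datasets and convert each to z-scores. Then fit each against ORF length with lowess, trying a 20% span first. Curves are fitted per probe design, so you need just one pair.

For each gene, read both curves at its length, take run-on minus ChIP, and subtract that from its run-on score. If the curves stood at −0.5 and −0.1, for instance, the score would rise by 0.4.

Finally, multiply by the original log2 run-on standard deviation, add back the mean and undo the log. Sort each pathway by that column to pick its least transcribed gene.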